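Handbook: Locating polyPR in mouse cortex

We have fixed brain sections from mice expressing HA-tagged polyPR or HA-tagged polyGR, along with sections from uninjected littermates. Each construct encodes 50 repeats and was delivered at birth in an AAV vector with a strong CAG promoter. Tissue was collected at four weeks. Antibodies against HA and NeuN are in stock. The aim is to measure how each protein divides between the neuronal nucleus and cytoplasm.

1. Check the construct. Long polyPR expressed from an endogenous promoter can escape both tag and repeat antibodies in sections, so it needs transcript and denatured-lysate measurements first. This polyPR is short and overexpressed, a form that can be stained, so proceed directly to imaging.
2. Stain for HA and NeuN with DAPI, to identify the protein, neurons and nuclei.
3. Image uninjected tissue at identical settings, because it defines background.
4. Calculate background-subtracted nuclear-to-cytoplasmic ratios, expecting nuclear polyPR. Average per mouse, since animals are the independent replicates.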